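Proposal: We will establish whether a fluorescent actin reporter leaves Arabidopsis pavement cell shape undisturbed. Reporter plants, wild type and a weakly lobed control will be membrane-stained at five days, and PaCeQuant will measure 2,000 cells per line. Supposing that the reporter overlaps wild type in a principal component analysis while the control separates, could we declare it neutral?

Review: The claim covers all cells, but the data cover those that survive processing. A step can preserve one class faithfully while depleting another, much as defatting an extract with hexane spares phospholipids but removes some ceramides.

PaCeQuant probably under-detects large, highly lobed cells. Your result would argue against a strong loss of lobes, but a reporter that increases lobing could pass as harmless.

Please check any overlap against semi-manual outlines. Have someone unaware of line identity trace every complete, focused cell crossing each image's diagonal, around 100 cells from ten plants per line, in two or three replicates. Declare shape unaffected only if the plant-level confidence intervals for differences in area, circularity and solidity exclude changes that would matter.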